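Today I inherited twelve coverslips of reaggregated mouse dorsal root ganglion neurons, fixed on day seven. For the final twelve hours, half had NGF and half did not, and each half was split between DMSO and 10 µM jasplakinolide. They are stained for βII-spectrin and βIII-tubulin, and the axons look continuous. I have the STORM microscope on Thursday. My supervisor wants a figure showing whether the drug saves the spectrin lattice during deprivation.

Most people would find well-stained spectrin and measure its repeat. That would skip the damage this drug can do. At 10 µM it keeps most of the lattice periodic but leaves some lengths without spectrin, while deprivation alone scrambles the pattern and leaves coverage unchanged. My figure needs a panel for each property.

On Thursday I will navigate by tubulin only and retain axons with spectrin gaps. I want single axons under 700 nm wide, from about 3 mm beyond the cell bodies to 40 µm before the tip. Limited evidence suggests that proximal regions are poorly periodic anyway, which I can check in healthy controls.

The first panel will show widefield occupancy, meaning spectrin-positive centerline length divided by total tubulin centerline length. The second will show STORM autocorrelation amplitude, meaning the peak near 190 nm minus the trough near 95 nm, calculated with and without empty segments.

All four groups belong in both panels. If amplitude holds while occupancy drops, the legend will describe preservation with patchy loss.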